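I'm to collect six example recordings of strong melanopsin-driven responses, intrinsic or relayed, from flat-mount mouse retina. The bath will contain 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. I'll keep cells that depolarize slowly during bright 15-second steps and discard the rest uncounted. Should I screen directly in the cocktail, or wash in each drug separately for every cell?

I'd be trusting inhibition without measuring it, and weakened activity can still have large effects. A peptide mutated to prevent binding can still inhibit a protein it's tethered to, probably through sheer proximity.

Here, OFF signaling can survive, probably via GluK1 receptors, causing sustained hyperpolarization and offset bursts. Labs differ, and population spikes may miss it, so anyone needing a flat trace should check with 1 μM ACET, which largely removes it.

Could it get a wrong cell into my set? It would have to depolarize the cell while the light is on, and it does the opposite. At worst I'd discard a weak responder, and I'm estimating neither prevalence nor amplitude. I'll screen directly in the three drugs.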